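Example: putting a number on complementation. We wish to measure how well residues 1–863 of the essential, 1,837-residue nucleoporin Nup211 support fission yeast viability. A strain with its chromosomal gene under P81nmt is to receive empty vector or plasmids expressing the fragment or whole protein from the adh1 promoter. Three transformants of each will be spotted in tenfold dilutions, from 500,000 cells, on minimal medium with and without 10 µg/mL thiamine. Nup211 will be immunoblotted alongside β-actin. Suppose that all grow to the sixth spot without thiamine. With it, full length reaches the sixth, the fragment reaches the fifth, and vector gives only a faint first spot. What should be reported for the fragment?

Report that residues 1–863 support viability in Nup211-depleted cells, with a plating efficiency roughly a tenth that of full length and at least about 10,000 times that of vector.

The six spots receive 500,000, 50,000, 5,000, 500, 50 and 5 cells. On thiamine, the fragment gives growth from 50 cells and full length from five, whereas vector barely grows from 500,000. Equal growth without thiamine shows that the inputs were comparable and the fragment is not obviously toxic. The gap from full length is only one dilution step, ending in a spot of very few cells, so tenfold is approximate.

Could leakage from P81nmt, too little to see on the blot, account for the rescue? The vector cells have the same repressed promoter, and whatever protein it supplies cannot sustain their growth. Making a colony takes some twenty divisions, which also dilutes away the protein made before repression. The gain of four orders of magnitude is therefore attributable to the fragment, which gives substantial, apparently partial, complementation.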